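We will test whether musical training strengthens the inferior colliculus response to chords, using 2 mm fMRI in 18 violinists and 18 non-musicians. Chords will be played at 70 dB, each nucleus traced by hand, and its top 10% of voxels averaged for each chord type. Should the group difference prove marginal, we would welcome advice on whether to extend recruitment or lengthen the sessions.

Both extensions would send more data through a single definition of the thing being measured. Whatever uncertainty comes from that definition stays outside the confidence interval, however narrow it becomes. Cancer researchers meet this when two standard ways of quantifying a faintly expressed gene support different conclusions about survival in identical patients.

Your fixed choices are the tracing and the voxel rule, which could inflate or conceal a training effect. For musicians this is only a suspicion. In tinnitus, however, a collicular increase seen with hand outlines and the top 10% of voxels can disappear with a common template and a fixed voxel set. On limited evidence, the outline matters most and can affect patients more than controls, for unknown reasons.

Before buying scanner time, declare your primary analysis and build both template masks and tracings made blind to group. Within each, select voxels once per chord type and once by an F-test across all types. Report all four group differences with intervals, and claim a training effect only if its direction and rough size survive the change of outline.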